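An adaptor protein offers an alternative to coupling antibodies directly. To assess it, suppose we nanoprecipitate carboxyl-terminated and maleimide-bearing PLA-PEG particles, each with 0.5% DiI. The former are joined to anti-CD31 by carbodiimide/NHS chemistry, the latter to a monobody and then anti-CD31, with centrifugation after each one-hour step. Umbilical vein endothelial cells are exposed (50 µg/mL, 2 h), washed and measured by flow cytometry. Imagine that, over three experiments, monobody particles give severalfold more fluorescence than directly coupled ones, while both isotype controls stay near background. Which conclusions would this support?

I am ultimately counting DiI associated with cells, so I'll follow the dye first. It enters the particles during nanoprecipitation, and could then leak out, transfer to cell membranes or travel along as dye aggregates. To explain the result, that would have to contribute most of the monobody signal. But it should happen equally with the matching isotype particles, which stay near background. That also argues against the monobody or leftover maleimide simply making the particles sticky.

Next come the spins, where particles can be lost or aggregated, and the two formulations might end up with different doses or brightness. I would need a severalfold imbalance to explain away the result. With the same nominal loading of a very hydrophobic dye in similar PLA cores, I expect much smaller differences, and the monobody route's extra handling would tend to lose material. Reading the fluorescence and size of the final suspensions would readily confirm this.

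Then I follow the antibody. Carbodiimide coupling attaches it through whichever amines react, while hydrolysis of the activated ester leaves some behind in the supernatant. An Fc-binding monobody can capture it with its binding arms exposed. The monobody particles could therefore carry more antibody, better-oriented antibody or less damaged antibody. Any of these could be substantial, but each would be a real advantage of the method, so this limits only my explanation of the gain. Finally, washing removes loose particles, and the cytometer counts surface-bound and internalized ones together.

I would conclude that both the antibody specificity and the attachment method matter, and that the monobody formulation gives severalfold greater CD31-dependent association with these cells than this directly coupled formulation. That supports the adaptor as the better targeting method under these conditions. It does not by itself show that orientation is the cause, that more particles are internalized, or that the advantage persists in blood.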